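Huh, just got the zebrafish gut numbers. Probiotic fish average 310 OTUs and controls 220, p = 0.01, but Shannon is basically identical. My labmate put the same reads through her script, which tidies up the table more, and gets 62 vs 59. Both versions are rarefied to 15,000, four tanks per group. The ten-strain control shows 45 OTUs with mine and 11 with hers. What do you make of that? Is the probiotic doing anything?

These data don't settle it. Finding 45 OTUs in a ten-strain mock means your pipeline retains artefacts, which rarefying doesn't remove. But her 11 doesn't validate 62 versus 59: an even mock's abundant members survive cutoffs that erase real, rare gut taxa. Rare OTUs, real or spurious, barely move Shannon.

Check what her script discards:

- Near matches to abundant sequences, especially the probiotic, suggest errors or chimeras.
- Sequences shared with blanks or the probiotic preparation suggest contamination or carryover. Flag them and reanalyse.
- Distinct sequences recurring across treated tanks could be real rare taxa.

Rather than raising the cutoff until the mock shows ten, rerun with DADA2, especially if you used uclust, which inflates richness. Start with a mild filter, say 0.005% of total reads. A difference that persists at cutoffs either side, with a reasonably clean mock, is credible.

The probiotic could also change composition, so check its abundance and run Bray-Curtis PERMANOVA. Use tanks as replicates throughout, including for that richness test.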